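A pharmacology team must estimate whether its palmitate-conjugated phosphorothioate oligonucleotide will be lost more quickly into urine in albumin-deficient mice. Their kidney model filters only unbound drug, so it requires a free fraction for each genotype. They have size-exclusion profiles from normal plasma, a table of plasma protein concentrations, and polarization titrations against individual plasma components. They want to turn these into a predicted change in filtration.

Let F be the free drug concentration. At trace levels, a carrier with site concentration C binds F × C/Kd. Writing w = C/Kd, mass balance gives total drug = F(1 + Σw). The free fraction is therefore 1/(1 + Σw), and each carrier holds w/(1 + Σw).

The sum must include backbone binders such as histidine-rich glycoprotein (HRG). Take hypothetical weights of 1,500 for albumin, 400 for HRG and 50 for lipoproteins. Deleting albumin and doubling the rest, to represent compensation, changes the sum from 1,950 to 900. Free drug, and hence filtration clearance, rises about twofold. Counting only albumin and lipoproteins gives 1,550 and 100, wrongly predicting a fifteenfold rise.

A column adds together shares of similar size. Here HRG retains nearly 90% of the drug at 60–80 kDa, so the peak stays put, and its position cannot prove albumin binding.

HRG's role is unconfirmed and the evidence is sparse. Use measured knockout concentrations, titrate both whole plasmas, which may differ even less than calculated, and test depletion and add-back. Recheck at dosing levels, where saturation breaks this derivation.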